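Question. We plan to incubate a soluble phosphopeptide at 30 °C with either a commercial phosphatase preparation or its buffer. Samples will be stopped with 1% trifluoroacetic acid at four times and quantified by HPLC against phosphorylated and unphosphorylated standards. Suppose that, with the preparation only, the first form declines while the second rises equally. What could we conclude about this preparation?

Model answer. The control omits the whole reagent, so we should ask whether its mere presence could imitate activity. In prime editing, for example, just directing the DNA-nicking enzyme to a reporter gene can lower protein output without an edit.

Such imitation requires a readout that can change without the intended reaction. Antibody staining of a peptide array qualifies, because bound enzyme could hide a phosphate that is still attached. Array hits therefore need an inactive mutant, a check for retained protein and confirmation in solution.

Here, however, the product itself is measured. Binding cannot create unphosphorylated peptide, and the matching rise accounts for all the substrate lost. Buffer is an adequate comparison, and no masking controls are needed. We could conclude that the preparation dephosphorylates this peptide under these conditions.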